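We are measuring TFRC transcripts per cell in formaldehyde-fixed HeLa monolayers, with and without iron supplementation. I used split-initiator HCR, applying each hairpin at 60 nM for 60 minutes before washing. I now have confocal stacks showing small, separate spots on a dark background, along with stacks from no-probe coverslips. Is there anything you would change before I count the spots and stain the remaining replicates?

I would keep your protocol. Hairpin concentration becomes a concern when amplification runs all night, typically to make spots visible in autofluorescent paraffin sections. Under those conditions, 60 nM can build up nonspecific signal, and 6 nM is a reasonable starting alternative. Your reaction ended after an hour, within the 45 to 90 minutes used for conventional digital HCR. Diluting tenfold at that duration would risk making real transcripts too faint to detect.

Proceed with ordinary spot counting. Segment the cells and detect spots in three dimensions, so that a spot spanning several planes is counted once. Choose an intensity threshold using the no-probe coverslips, inspect the detections in several stained cells, and hold the settings constant across treatments. Look at the highest expressers for merging, and use integrated intensity if their spots cannot be separated.

Stain the other replicates at the same 60 nM for the same 60 minutes. Summarize spots per cell within each independent culture, and compare treatments using those cultures as the replicates.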